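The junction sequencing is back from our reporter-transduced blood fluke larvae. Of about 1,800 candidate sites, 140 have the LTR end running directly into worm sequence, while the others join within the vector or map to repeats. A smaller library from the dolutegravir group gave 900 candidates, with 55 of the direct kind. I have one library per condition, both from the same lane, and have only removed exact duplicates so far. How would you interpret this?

The direct junctions are plausible integrase-mediated sites, but need filtering. They make up 7.8% of candidates without drug and 6.1% with it, so 140 versus 55 could largely reflect library size. That similarity doesn't make them background. Integration can persist in intact schistosome larvae despite antiretrovirals, so although dolutegravir's own activity there is uncertain, don't treat that library as a negative control. I'd check in this order:

1. Filter for PCR and ligation artefacts. Require the LTR sequence beyond the primer, ending precisely at the processed CA terminus, then at least 30 uniquely mapping bases. Reject flanks suggesting mispriming or restriction-site ligation.
2. Merge positions within about 5 bp and count independent shear points or UMIs, since exact deduplication leaves error-bearing PCR copies.
3. Compare coordinates between libraries. Independent integrations should almost never coincide, so shared sites suggest index hopping, contamination or recurrent artefacts. A strong read imbalance points to the source library.
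4. Subsample to equal depth and recount.

Distinct, clean sites in both libraries would support integration in both groups. A deficit with drug would suggest inhibition, but needs replication. Internal vector joins can come from the second LTR, unintegrated forms or recombination, while repeat hits are simply unplaceable. Report both separately.

Try confirming about ten survivors by junction PCR on the original DNA, remembering that single-cell events may be unrecoverable. Then repeat with three biological replicates, equal DNA input, unique dual indexes and untransduced DNA spiked with vector plasmid to measure false junctions. For the negative control, give larvae a matched vector dose inactivated at 65°C for two hours, which should yield essentially no clean sites.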